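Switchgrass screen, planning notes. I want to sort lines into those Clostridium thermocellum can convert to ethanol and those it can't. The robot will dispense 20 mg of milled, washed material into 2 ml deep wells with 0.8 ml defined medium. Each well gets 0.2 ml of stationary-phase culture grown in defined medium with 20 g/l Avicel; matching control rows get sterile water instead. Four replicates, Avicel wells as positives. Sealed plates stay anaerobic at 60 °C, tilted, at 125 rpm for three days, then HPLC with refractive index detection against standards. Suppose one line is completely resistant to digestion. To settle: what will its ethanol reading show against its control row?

Let's follow what enters each well. The resistant switchgrass contributes essentially nothing fermentable, since washing removed its soluble sugars. But a fifth of the liquid is a culture that has already fermented 20 g/l Avicel, while the control gets water. HPLC can't tell where the ethanol was made.

How much do we carry over? Such a starter might hold roughly 1 to 3 g/l ethanol, giving 0.2 to 0.6 g/l after fivefold dilution. For comparison, 20 mg of switchgrass holds roughly 7 mg of glucan. If a quarter to a half is digested, at about 0.15 to 0.2 g ethanol per gram, we make roughly 0.3 to 0.7 g/l. The carryover is therefore comparable to a real positive and should be detectable by refractive index.

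We may also transfer food, because stationary phase doesn't guarantee that the Avicel is exhausted. If a quarter remains as cellulose or soluble sugars, each well receives 1 mg, potentially adding another 0.1 to 0.2 g/l ethanol. Neither the water controls nor the Avicel positives would expose this.

So the completely resistant line will read clearly above its control, probably by a few tenths of a gram per litre against nearly zero, and we would wrongly call it convertible. We should add inoculated wells without switchgrass, using the same starter and incubation, and score lines against those. A time-zero sample measures the transferred ethanol but misses any made later from leftovers. Against the incubated inoculum-only blank, the resistant line should show no excess.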